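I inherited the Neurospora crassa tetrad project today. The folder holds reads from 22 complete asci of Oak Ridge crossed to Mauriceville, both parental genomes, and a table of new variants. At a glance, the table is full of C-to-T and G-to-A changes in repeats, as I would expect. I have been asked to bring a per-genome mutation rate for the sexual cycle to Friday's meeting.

The obvious move is to divide everything by 44 parental genomes. That would roughly halve the proficient rate, because Mauriceville largely lacks repeat-induced point mutation (RIP), even with a competent mate. Those transitions may nearly all be Oak Ridge's.

I'll assign each 2:2 event to a parent by flanking polymorphisms, count it once, correct for detection, and divide each parent's total by 22. Only a proficient genome belongs in my headline figure, and a deficient one gets its own line. Evidence for the defect is slim, so I'll check rid and the RIP signature in each parent.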